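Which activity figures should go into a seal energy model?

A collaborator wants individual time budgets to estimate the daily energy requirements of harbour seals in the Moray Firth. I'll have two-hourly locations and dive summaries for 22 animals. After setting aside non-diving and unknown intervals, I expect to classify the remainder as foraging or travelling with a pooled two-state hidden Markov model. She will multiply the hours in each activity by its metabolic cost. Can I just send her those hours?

Send her two sets of hours, and have her run both. The two-state fit has no category for intermediate movement, so some slow, meandering swimming will be charged at the travelling rate.

For the second set, refit the pooled model with three movement states. In order of rising step length and straightness, these are focused search, broad search and transit. Expect total search to grow by around a sixth. Don't simply scale your hours by that fraction, because some harbour seals barely change while others gain more than 40%.

For each seal and each model, calculate daily energy as the sum of hours per day in each activity × hourly cost. Enter both search states as putative foraging, as the extra hours haven't been shown to be hunting. Meanwhile, map the intervals that switch category.

If the energy conclusions are unchanged, stay with two states. If they change but the switched stretches look unlike search, publish both versions. If they change and those stretches are slow and winding, build the energy model on three states, with separate entries for focused and broad search.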